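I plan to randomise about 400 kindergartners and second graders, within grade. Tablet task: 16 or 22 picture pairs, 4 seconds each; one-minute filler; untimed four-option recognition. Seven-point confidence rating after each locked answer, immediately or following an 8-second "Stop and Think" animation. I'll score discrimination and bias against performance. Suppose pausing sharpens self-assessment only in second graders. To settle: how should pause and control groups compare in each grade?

Second graders who pause should show better discrimination than their controls, meaning a larger gap between confidence in correct and incorrect answers. If they are overconfident, as children this age usually are, and the gain comes from doubting their errors, their bias should also move towards zero. Kindergartners should look much the same in both conditions, probably with weaker discrimination and more overconfidence than the older children.

Both scores depend on performance, so could the pause group simply recognise a different number of pairs? That would require unequal groups or an effect of the animation on memory. Randomising within grade, with roughly 100 children per cell, should leave only small chance differences in ability. Study time and the filler are identical, and each answer is locked before its pause begins. The animations do lengthen the test by about two to three minutes, but that delays the average item by only a minute or so, which should cost little in picture recognition. Accuracy should therefore be similar between conditions, and a difference large enough to mimic better monitoring is unlikely.

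I will test the grade-by-condition interaction on each score, then estimate the pause effect within each grade, since significance in one grade alone would not establish that they differ. The predicted pattern is a pause advantage in second grade and little or none in kindergarten, which I would read as improved self-assessment in the older children.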